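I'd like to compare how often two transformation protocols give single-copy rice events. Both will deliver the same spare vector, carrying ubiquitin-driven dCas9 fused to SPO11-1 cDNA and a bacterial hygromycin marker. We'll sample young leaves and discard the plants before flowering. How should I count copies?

Rice's own SPO11-1 might seem likely to inflate the count, but your bacterial marker offers a target with no native counterpart.

The vector does use a gene without its introns, which can cost activity, perhaps by altering expression or splice products. This fusion can fail to rescue rice spo11-1 nulls. Reports are mixed, so for crossover work you'd use the genomic version, check rescue, and control pollen typing with a parental mixture.

That failure matters only when the answer depends on the protein working. You're counting DNA, and an inactive copy counts the same as an active one.

Keep your vector. Run duplex digital PCR on restriction-digested leaf DNA for the marker and a single-copy rice gene. A marker-to-reference ratio near 0.5 indicates one copy.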